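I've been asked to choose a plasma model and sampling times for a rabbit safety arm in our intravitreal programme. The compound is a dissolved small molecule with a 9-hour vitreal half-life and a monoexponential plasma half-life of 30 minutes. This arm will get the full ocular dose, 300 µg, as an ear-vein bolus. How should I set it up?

With an eye drug, I should ask whether I'm equating departure from one site with arrival at another. That fails when there is somewhere to wait in between. After vitreal dosing, plasma can peak many hours late, probably because of a slow intermediate stage. Labs differ on this, so an ocular arm would need checking with early and late samples, and a transit rate fitted to any delay.

But these animals are dosed into a vein. The drug starts in blood, with no ocular route to cross, and the vitreal half-life is irrelevant. I'll use the ordinary one-compartment bolus model, sample the opposite ear at 5, 15, 30, 60, 120 and 180 minutes, and fit volume and elimination rate with proportional weighting.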